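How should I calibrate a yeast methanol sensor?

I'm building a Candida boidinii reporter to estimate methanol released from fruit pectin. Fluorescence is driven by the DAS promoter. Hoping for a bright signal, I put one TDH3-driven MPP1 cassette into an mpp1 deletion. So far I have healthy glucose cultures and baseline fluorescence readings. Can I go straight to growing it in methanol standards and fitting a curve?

Native Mpp1 supply climbs on methanol, while TDH3-driven supply can drop. With your single copy, expect weak DAS expression and no growth on methanol. Additional copies may permit slow growth, but don't count on normal concentration sensing.

For a sensor, put MPP1 back under its own promoter. Check transcripts after two to three hours in 0, 0.01, 0.1, and 1% methanol, and calibrate below the native peak near 0.1%. If you pursue TDH3 anyway, compare one to three copies with that induced control, tracking growth and formaldehyde too.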